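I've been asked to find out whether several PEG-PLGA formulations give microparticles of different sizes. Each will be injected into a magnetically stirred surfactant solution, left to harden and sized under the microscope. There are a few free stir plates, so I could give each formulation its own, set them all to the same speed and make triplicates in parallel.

If I do that, I won't be able to tell formulation from plate. Two stirrers showing the same rpm can yield mean diameters about a third apart. Tight triplicates wouldn't warn me, since all three would share whatever their plate does. The shift is only known for one pair of models under one set of conditions, but it is as large as the differences I'm looking for.

So I need one physical stirrer, with an unchanging bar, vessel and needle. I'll start with three independent batches of a reference formulation and size at least 200 particles. The batch means should agree well within the smallest difference I care about, however broad each distribution is.

Adding another plate would mean making three reference batches on each with everything else matched, logging true bar speed and bath temperature. I could pool results if both the gap and the batch scatter were well below that smallest difference.

Running in sequence is simpler. I'll reserve one plate for the whole job.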